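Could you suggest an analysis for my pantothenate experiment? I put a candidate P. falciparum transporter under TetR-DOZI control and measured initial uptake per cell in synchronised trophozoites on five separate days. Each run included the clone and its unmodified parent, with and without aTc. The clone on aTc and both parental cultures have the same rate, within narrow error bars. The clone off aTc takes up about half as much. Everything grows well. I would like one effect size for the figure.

Use the ordinary ratio of uptake without aTc to uptake with it. That ratio misleads when an engineered line is already defective on aTc, because the shared loss divides out. Your clone on aTc matches its parent in absolute rate, so it is a sound reference.

Calculate the clone's ratio for each day, take logarithms, and find their mean and 95% t interval with four degrees of freedom. Transform back and plot that estimate with the five daily points. You can report that depletion roughly halves pantothenate uptake.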